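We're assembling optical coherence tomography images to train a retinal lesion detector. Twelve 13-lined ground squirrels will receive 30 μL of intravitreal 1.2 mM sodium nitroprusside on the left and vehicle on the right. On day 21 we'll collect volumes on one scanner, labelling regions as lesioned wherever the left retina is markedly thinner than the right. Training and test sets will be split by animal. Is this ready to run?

Your definition of normal comes from the same body that receives the insult. A standard like that holds only if the insult stays where it was put. Otherwise the standard deteriorates along with the specimen, and real abnormalities pass as ordinary.

In your dataset, a patch thinned in both eyes would be labelled healthy. The detector would be taught to overlook it, and the test set wouldn't warn you, because its labels would have the same fault.

So, not yet. In ground squirrels, a damaging dose of nitroprusside in one eye can also cause degeneration in the vehicle-injected eye, occasionally of similar severity. Why is unknown, and the evidence is too slight to tell you how many labels would be wrong.

Add a pre-injection volume of every eye, and randomly assign some animals, of similar age and in the same season, to vehicle on both sides. Those animals and the baselines supply your normal examples. Register each day 21 volume to its own baseline and map the loss as 1 − follow-up thickness/baseline thickness, using the vehicle-only animals to see how much change injection and rescanning produce. Because the damage is patchy, have a masked grader also mark outer band disruption and lesion extent. Put the right eyes of dosed animals through exactly that process, and label them by what their scans show.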